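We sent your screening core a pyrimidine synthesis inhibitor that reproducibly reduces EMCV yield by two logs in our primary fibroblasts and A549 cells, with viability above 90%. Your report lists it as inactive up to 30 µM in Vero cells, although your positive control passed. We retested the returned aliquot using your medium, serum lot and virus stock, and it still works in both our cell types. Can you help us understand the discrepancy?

The likeliest explanation is our use of Vero cells, and both results can be right. Vero cells cannot make type I interferon, and some pyrimidine synthesis inhibitors work largely by amplifying innate antiviral responses. Our positive control could pass without needing that pathway. Your retest makes degraded compound, serum uridine and virus stock unlikely causes.

I would check these possibilities in order:

- Activity may require interferon signaling. Test your A549 cells with and without 1 µM ruxolitinib. Loss of protection would support this, although retained activity leaves JAK-independent defenses possible. Vero cells still respond to interferon, so also try the compound there with a weakly protective dose of interferon beta.
- Pyrimidines may not be depleted in Vero cells, because of greater salvage, efflux or weaker inhibition of the monkey enzyme. Compare UTP levels across cell types, with brequinar as a comparator. Confirm that 100 µM uridine reverses activity in your cells.
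- Our readout or timing may miss the effect. A cell-protection endpoint can stay negative despite a two-log yield reduction, so run Vero cells with your own pretreatment, MOI and yield assay.

Start with the ruxolitinib and Vero yield experiments together, which should take about a week. Meanwhile, read our report as "inactive in Vero cells under these conditions," and send us your protocol so we can arrange an A549 retest.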